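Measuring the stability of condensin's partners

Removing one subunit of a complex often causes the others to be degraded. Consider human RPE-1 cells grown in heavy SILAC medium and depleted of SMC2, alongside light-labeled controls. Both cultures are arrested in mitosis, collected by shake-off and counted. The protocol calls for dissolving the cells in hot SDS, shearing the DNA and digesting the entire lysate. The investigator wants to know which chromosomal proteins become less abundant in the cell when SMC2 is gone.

Mix equal numbers of heavy and light cells before lysis. Both populations then share every loss during digestion and cleanup, and those losses cancel in the ratio.

Early mixing can fail after condensin depletion when intact chromosomes are purified. The depleted chromosomes appear fragile and are recovered less efficiently, so such samples are isolated separately and matched by DNA before normalization to histone H4. In the present experiment, however, the entire lysate is digested. No step selects for intact chromosomes, and a histone enters the sample whether its chromosome was sturdy or weak. The standard procedure therefore applies.

Confirm complete labeling and similar mitotic indices, combine the cells, and process them as one sample. Calculate R as heavy/light for each protein, and report log2(R/median R) to remove small counting errors, assuming that most proteins are unchanged. Repeat with independent cultures and reversed labels. A reproducible decrease means that the cell contains less of that protein. Establishing whether it is degraded faster, or binds chromosomes less well, requires a further experiment.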